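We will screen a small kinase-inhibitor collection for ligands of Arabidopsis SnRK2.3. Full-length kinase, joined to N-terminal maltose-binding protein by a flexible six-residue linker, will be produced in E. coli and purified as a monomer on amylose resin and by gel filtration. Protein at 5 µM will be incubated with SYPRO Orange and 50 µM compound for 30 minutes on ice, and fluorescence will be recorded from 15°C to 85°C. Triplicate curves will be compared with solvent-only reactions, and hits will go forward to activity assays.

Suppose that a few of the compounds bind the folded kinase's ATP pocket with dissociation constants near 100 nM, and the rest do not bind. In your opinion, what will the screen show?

I start from what a dye melt assumes: a folded protein with low background fluorescence, whose unfolding exposes hydrophobic surface in one transition. This fusion has two proteins, each roughly 40 kDa, so I should expect two contributions.

Could MBP hide the kinase? It would need either to unfold cooperatively with it or to melt over the same range. A flexible linker makes strong coupling unlikely, and the monomeric preparation argues against aggregated kinase merely being held in solution by its tag. MBP typically melts in the mid-50s to around 60°C, higher with maltose bound, whereas I would roughly expect a kinase like this in the 40s. With similar masses, neither should swamp the other. Any modest effect of the tag on the starting melting temperature is also present in the solvent controls. A strongly stabilised kinase might approach the MBP transition, but the loss of its original peak would still be obvious.

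Is there enough ligand? At 50 µM against 5 µM protein, about 45 µM remains free, some 450 times the dissociation constant. Even allowing for weaker binding on heating, that should produce substantial stabilisation.

I expect the screen to work. The few binders should raise the lower, kinase transition by several degrees, roughly 5 to 10°C or somewhat more, while nonbinders match solvent and the MBP transition stays essentially fixed. I would read the kinase peak from derivative curves, since a single sigmoid across both transitions would blur the shift, and take those hits into activity assays.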